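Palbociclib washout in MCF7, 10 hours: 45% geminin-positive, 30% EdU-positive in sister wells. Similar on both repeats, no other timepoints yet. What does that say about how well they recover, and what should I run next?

A substantial fraction are re-entering the cycle, but one timepoint can't distinguish slow recovery from a subset staying arrested. Ten hours may still be on the rising part of the curve. The 15-point gap also needs explaining: geminin accumulates once APC/C switches off, around S entry, so those cells could be just about to replicate, replicating poorly, or already in G2 after an incomplete arrest. Geminin can rise about an hour before detectable EdU after mitogen starvation, but whether it does after palbociclib is uncertain, so score S entry by EdU.

Next, I'd sample at 0, 6, 10, 14, 18, 24 and 30 hours, with a 30-minute EdU pulse each time. Include untreated cells and cells washed back into palbociclib. Measure geminin, EdU and DNA content in the same cells, imaging any fluorescent reporter before the click reaction, which can quench it. Geminin-positive, EdU-negative cells at 2N suggest delayed S entry, whereas 4N points to G2.

Add wells with continuous EdU, around 1 µM, for 24 and 48 hours to count how many ever enter S. Approaching the untreated value means good re-entry, while a lower plateau suggests persistent arrest. Wash three times with warm medium, since residual drug can mimic poor recovery.

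Finally, count cells over three to five days or run a colony assay, because entering S doesn't guarantee continued proliferation, especially after several days of arrest.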